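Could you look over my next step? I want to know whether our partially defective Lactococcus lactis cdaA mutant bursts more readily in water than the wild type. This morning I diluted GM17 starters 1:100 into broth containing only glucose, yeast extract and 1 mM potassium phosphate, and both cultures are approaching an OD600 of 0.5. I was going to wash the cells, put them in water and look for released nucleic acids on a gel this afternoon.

Go ahead today. This comparison can miss a defect when cells are harvested from GM17, heart infusion or salted broth, which can leave the mutant stable even after washing. Your GM17 was only the starter, and the final cultures are in unsalted glucose-yeast extract, so nothing needs regrowing.

Pellet 1.5 mL of each at matched density, wash them identically and resuspend in 100 µL of water. Spin within a minute and run 20 µL of supernatant on agarose. Stronger DNA and rRNA bands from the mutant indicate greater lysis.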